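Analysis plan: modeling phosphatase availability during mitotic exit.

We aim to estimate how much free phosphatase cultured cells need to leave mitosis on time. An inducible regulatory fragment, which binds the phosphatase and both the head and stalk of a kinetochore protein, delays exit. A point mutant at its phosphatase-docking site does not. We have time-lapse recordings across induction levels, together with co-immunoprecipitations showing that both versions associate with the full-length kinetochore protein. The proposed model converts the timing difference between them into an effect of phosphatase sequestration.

Fitting will wait until the mutant's head and stalk contacts have been examined separately. Either might sustain the existing pull-down alone. If the mutation also broke one, the model could fit well while assigning to phosphatase depletion a delay caused by occupying the kinetochore protein.

1. We will compare wild-type and mutant fragments against full-length, head-deleted and stalk-deleted target. This is the deciding experiment. We will require comparable inputs and bait recovery, and interpret a deletion only where wild type binds above background.
2. We will use the exact constructs that were filmed, because a mutation's selectivity may change with fragment boundaries.
3. We will disable each target-binding site on the fragment in turn and measure exit timing. A persisting delay will mark that contact as dispensable. It will not establish sequestration, because the other contact remains.
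4. We will measure target binding, phosphatase binding and delay for a series of truncations. A piece that delays exit without binding phosphatase, or binds it at comparable expression without causing delay, will count against simple sequestration. Findings for a short piece will not exclude a phosphatase contribution in the longer one.
5. We will test whether removing the suspected target region abolishes sensitivity, provided matched cells still complete mitosis measurably. An unrelated process using the same phosphatase will report on general disruption.

We will fit the sequestration model only if both contacts survive individually and the functional tests agree with it. If a contact is lost along with phosphatase binding, we will report that either or both may be required and give no estimate of free phosphatase from this pair. If the deletions are uninformative, we will state only that the delay depends on the mutated residue. Band intensities will not serve as binding constants, since overexpression pull-downs establish neither affinity nor direct contact.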